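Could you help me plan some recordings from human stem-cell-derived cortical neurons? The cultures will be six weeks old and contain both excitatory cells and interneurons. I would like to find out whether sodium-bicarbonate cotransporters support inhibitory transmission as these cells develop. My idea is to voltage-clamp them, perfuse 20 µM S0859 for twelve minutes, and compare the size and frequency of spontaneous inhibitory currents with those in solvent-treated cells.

Start by finding out whether your cells can still respond to GABA-A stimulation in the drug. In mature cultured hippocampal neurons, 50 µM S0859 blocks postsynaptic GABA-A responses within minutes. Whether that happens at 20 µM in developing human cells is not established, and a solvent comparison would not distinguish it from the effect you are seeking.

1. Patch neurons of the same age, with 1 µM tetrodotoxin present to stop spiking.
2. Apply the GABA-A agonist isoguvacine focally at 30 µM to get baseline responses.
3. Repeat the applications during the full twelve minutes of 20 µM S0859.

If the responses shrink, this inhibitor cannot establish a role for the cotransporters in your synaptic currents. If they stay steady, GABA-A block is unlikely, but you still need separate evidence, such as deleting a cotransporter gene. Deleting one isoform leaves the others, so a null result would not exclude the family.

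Run the agonist pilot first, and claim transporter involvement only if the responses persist and the independent experiment agrees.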